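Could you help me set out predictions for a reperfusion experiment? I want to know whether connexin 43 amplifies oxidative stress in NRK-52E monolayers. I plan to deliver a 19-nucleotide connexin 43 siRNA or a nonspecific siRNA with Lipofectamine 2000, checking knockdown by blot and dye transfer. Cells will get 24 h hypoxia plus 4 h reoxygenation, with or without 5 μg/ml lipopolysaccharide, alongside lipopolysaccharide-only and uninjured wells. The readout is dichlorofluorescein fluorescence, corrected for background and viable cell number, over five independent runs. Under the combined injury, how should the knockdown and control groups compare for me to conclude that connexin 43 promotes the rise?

Dichlorofluorescein brightness depends on how much probe the cells load, oxidise and retain. Your corrections handle background and cell loss, but retention deserves thought because the dye, at about 400 Da, is small enough to pass through connexin channels. Movement through gap junctions only redistributes it within the monolayer, leaving the well total unchanged. Escape through hemichannels opened by injury should be greater in control cells, making the knockdown look brighter. That could blunt a real reduction, but would be unlikely to create a false one. Loading near the end of reoxygenation and reading promptly should keep it small.

The siRNA could also silence an unintended gene, which neither the nonspecific sequence nor your blot and dye transfer would exclude. To mislead you, however, it would have to suppress a substantial part of the injury response. A general change in probe loading or basal redox state should show in uninjured knockdown wells. An injury-specific off-target effect is possible, but is a less likely explanation than the verified loss of connexin 43. A second sequence would strengthen a positive result without changing the prediction.

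If connexin 43 contributed nothing, you would expect protein and dye transfer to fall while fluorescence per viable cell rose equally in both siRNA groups. Having both siRNAs in every condition lets you compare those rises directly.

To conclude that connexin 43 promotes the rise, you should see the combined injury clearly increase corrected fluorescence in nonspecific siRNA cells, with a significantly smaller increase in knockdown cells from a similar uninjured baseline. Expect partial suppression, with the knockdown still above uninjured levels, because mitochondria and oxidases can generate oxidants without coupling. Together with reduced protein and dye transfer, that pattern supports connexin 43 amplifying oxidative stress, while leaving open whether it acts through junctions, hemichannels or another function.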